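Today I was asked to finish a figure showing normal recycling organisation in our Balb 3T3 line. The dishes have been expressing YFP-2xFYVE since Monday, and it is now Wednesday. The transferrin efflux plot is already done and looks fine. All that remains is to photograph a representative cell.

Two days of a PI3P-binding probe is what catches my eye. It can mimic Vps34 inhibition, dispersing the pericentriolar Rab11a compartment while leaving efflux unchanged. Picking a faint cell won't guarantee anything.

I'll load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and check confocal stacks for a transferrin-filled cluster at the centrosome. Untransfected neighbours, YFP alone and the non-binding double C215S mutant should all have one. For the picture of normal organisation, I'll use probe-free cells, fixed and stained for endogenous EEA1 alongside Rab11a.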